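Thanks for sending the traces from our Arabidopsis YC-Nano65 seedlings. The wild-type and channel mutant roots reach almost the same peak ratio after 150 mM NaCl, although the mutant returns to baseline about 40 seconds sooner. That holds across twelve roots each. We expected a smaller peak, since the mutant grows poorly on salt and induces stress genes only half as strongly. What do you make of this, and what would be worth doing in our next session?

My first suspicion is that the sensor is saturating. YC-Nano65 has a Kd of about 65 nM, and 150 mM NaCl can push cytosolic calcium to several hundred nanomolar or more, so quite different peaks could give the same ratio. A smaller transient would also leave saturation sooner, which could explain the mutant's earlier recovery.

The alternative is that the peaks really match and the channel sustains the signal, with duration controlling gene induction. To separate these, I would work in this order:

- Measure the ceiling. After the salt response, permeabilise the roots in 10 mM calcium, trying 10 to 20 µM ionomycin first and digitonin if it penetrates poorly. If the salt peak reaches roughly 80 to 90% of that maximal change, it cannot reliably report amplitude. Clear headroom would favour a true difference in duration.

- Run 25, 50, 100 and 150 mM NaCl, using a fresh seedling each time and starting with about six per genotype and dose. Peaks that separate at low doses and converge at the ceiling would strongly support saturation. If time is short, prioritise 50 mM.

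- Include a medium-only switch to catch touch responses, and sorbitol at matched osmolality (about 280 mM for 150 mM NaCl) to see whether the defect is ionic or osmotic. Rest mounted seedlings for 15 to 20 minutes first.

Before then, check the individual traces for flat tops, which averaging can hide, and align the falling phases. If they overlap after a time shift, faster calcium clearance is unlikely. Compare resting ratios too, and analyse the elongation and mature zones separately.

If the sensor is saturated and you need the answer at 150 mM, move to YC3.6 (Kd about 250 nM), which uses the same optics, or R-GECO1 (about 480 nM) for more headroom without a ratio. Cross the same insertion into the mutant so that expression is comparable. For now, I would avoid reporting the peak calcium as unchanged.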